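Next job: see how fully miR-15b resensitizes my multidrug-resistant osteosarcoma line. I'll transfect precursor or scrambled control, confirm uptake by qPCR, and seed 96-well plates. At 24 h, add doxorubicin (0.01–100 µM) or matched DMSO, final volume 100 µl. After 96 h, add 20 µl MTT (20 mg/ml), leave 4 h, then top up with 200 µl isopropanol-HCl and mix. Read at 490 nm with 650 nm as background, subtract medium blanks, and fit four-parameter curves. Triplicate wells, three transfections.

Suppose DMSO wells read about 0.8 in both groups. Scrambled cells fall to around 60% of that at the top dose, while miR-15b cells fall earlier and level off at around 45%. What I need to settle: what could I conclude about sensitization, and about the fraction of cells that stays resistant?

At face value, miR-15b sensitizes partly and 45% of cells stay resistant. But doxorubicin absorbs strongly at 490 nm, and I never remove the medium. Neither the 650 nm reference nor drug-free blanks will correct for it.

At 100 µM, each well holds 10 nmol over about 0.32 cm². With an extinction coefficient of roughly 11,000 M⁻¹ cm⁻¹, that gives about 0.35 absorbance, or somewhat less after degradation. Adding isopropanol doesn't help, since the path lengthens as the drug is diluted. My 45% floor is 0.36, so it could be almost all drug, and the scrambled 60% could be nearer 15%. Rising drug colour could also offset falling formazan and create the plateau.

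At 10 µM and below, the drug adds only about 0.035 or less, so clear separation there still counts. I'll repeat with medium removed before MTT, read at 570 nm, and include cell-free blanks at every dose.

Sensitization holds qualitatively, since both groups share the colour. The fitted IC50s and fold shift are unreliable, and these readings don't establish any resistant fraction.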